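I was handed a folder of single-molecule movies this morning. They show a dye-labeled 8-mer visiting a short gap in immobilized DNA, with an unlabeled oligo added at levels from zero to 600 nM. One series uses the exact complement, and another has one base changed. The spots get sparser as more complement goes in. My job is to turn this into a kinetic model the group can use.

My first instinct is to share one lifetime across all the movies and blame occupied sites. But a complement at 100–600 nM can end binding events much sooner, even with no toehold provided, and a shared lifetime would hide that. I should expect duration to drop alongside total binding.

So I'll fit lifetimes movie by movie, count arrivals separately, and compare both series. Then I'll test 1/τ = 1/τ₀ + kC against concentration C, leaving k free. Not every lab finds this shortening, so I'll look at the slope first. If there is none, blocking will do.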